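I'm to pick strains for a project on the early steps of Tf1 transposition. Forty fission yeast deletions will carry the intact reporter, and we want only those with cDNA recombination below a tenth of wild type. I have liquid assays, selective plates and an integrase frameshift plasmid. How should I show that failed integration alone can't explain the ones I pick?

The frameshift is the handy control, but it removes a whole protein, and I could end up attributing several losses to one. It reminds me of phospholipase D1, where an alanine meant only to prevent phosphorylation reportedly kills resting activity too.

There is an extra loss here, since integrase encourages recombination even when inactive. The frameshift gives about 45% of wild type, whereas a pure catalytic block gives about 67%. That would matter if I were calling strains near 45% integration-specific.

But my picks will all lie below 10%, far beneath either reference. Raising the baseline couldn't change a single decision, and I'm making no claim about the rest. I'll run wild type and the existing frameshift beside the deletions, count recombinants per viable cell, and take those reproducibly under a tenth.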